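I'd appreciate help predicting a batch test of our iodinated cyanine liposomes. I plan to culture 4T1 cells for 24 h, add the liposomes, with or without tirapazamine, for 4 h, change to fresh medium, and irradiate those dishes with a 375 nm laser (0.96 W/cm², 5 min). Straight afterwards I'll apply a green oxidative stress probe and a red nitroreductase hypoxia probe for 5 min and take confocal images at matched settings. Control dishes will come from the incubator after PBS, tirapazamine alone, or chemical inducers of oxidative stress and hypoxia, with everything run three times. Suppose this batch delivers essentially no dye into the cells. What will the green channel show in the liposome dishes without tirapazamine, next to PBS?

Let's follow the dye first. Essentially none enters the cells, and the medium change removes most of what stayed outside. A few liposomes might stick to the dish, but that should leave very little cyanine to sensitize anything.

Now we follow the light, which arrives regardless. Multiplying 0.96 W/cm² by 300 s gives 288 J/cm². With a cyanine we might instinctively think of near-infrared light, which cells absorb weakly, but 375 nm is UVA. Cellular flavins, porphyrins and NAD(P)H absorb there, as does riboflavin in the fresh medium, and the resulting photochemistry produces singlet oxygen, superoxide and hydrogen peroxide. Roughly a few to a few tens of J/cm² of UVA is enough to stress cultured cells, so we are about an order of magnitude or more above what is needed.

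Does anything survive until we add the probe? Singlet oxygen is gone within microseconds, and any wash removes peroxide in the medium. However, lipid and protein peroxides remain, antioxidants are depleted, and damaged mitochondria keep producing oxidants. A general oxidative stress probe applied straight afterwards should respond to that state. We could lose signal from cells so badly injured that they detach or leak the probe, so the beam center might look patchy, but this is unlikely to erase the response across the exposed area within minutes.

Finally we reach the comparison. The PBS dishes stayed in the incubator, so they differ in light exposure as well as liposomes. The chemical inducers show that the probes work, but no control shows what the laser does alone.

We should therefore expect clearly brighter green in the irradiated liposome dishes than in PBS, even with no dye delivered, so a failed batch could pass. We need identically irradiated PBS or empty-liposome dishes, unirradiated liposome dishes, and a direct check of uptake by cyanine fluorescence. We should also excite at the dye's own absorption band, probably far-red or near-infrared, at a dose that leaves the light-only control dim.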